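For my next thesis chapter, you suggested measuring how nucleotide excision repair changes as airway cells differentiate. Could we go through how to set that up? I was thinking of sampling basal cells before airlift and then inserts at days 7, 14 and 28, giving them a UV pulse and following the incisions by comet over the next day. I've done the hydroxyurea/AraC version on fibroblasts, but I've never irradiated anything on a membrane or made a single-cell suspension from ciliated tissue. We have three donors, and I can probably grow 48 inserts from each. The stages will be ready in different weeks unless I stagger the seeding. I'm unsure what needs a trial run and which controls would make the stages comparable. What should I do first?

Start with a dissociation pilot on spare mature inserts from one donor, since high comet background would sink everything else. Wash off mucus, compare Accutase with cold protease, and aim for 10 to 20% tail DNA or less, checking on cytospins that ciliated cells survive.

Next, try 5, 10 and 20 J/m² UVC on washed, drained inserts, lids off. Match stages by initial photoproduct staining, because thicker tissue shields cells.

Also titrate hydroxyurea/AraC around 0.25 mM/2.5 µM, since the usual 1 mM/10 µM can raise background over 24 hours in differentiated cultures, though monolayers tolerate it. Short windows may differ, so check sham background and UV signal in basal and mature inserts.

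Stagger seeding if practical, or include frozen reference cells in every run. At each stage, run UV and sham, each with and without hydroxyurea/AraC. Use one-hour inhibitor windows starting at 0, 6 and 23 hours, which takes all 48 inserts per donor, so grow pilot extras or drop one window.

Grow basal cells to confluence on membranes to limit replication breaks, and confirm differences by photoproduct removal, since inhibitor effectiveness may change with differentiation.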